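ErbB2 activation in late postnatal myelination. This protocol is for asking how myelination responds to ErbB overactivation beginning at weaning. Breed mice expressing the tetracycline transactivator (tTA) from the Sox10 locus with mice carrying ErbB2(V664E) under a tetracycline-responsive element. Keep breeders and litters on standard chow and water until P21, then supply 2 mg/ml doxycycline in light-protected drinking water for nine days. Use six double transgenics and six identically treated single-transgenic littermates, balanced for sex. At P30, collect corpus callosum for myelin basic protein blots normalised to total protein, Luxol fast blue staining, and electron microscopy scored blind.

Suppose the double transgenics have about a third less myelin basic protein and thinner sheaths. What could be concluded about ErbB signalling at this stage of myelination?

I read less myelin basic protein and thinner sheaths as a record of all the myelin made and lost up to P30, with no indication of when the deficit arose. So when is the transgene actually on? The driver is tTA, which activates the responsive element without doxycycline and is silenced by it. I might have worried about slight leak before weaning, but this would be full expression in Sox10 cells from embryonic life until P21, followed by shutdown.

Would I see the same result if ErbB activation after weaning did nothing? I easily could. Earlier disruption of oligodendrocyte development, or poor health from expression in neural crest derivatives, could leave a one-third deficit that nine days would not repair. Single-transgenic littermates cannot separate those histories.

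I could therefore conclude only that early ErbB2 overactivation, followed by withdrawal, leaves less myelin at P30, assuming the controls carry the same Sox10 allele. It says nothing specific about activation beginning at weaning. To test that, I would keep dams and litters on doxycycline from conception and withdraw it around P21, allowing for slow clearance, or use Sox10-rtTA with the present schedule. Either way, I would check transgene expression and phospho-ErbB2 at P21 and P30.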